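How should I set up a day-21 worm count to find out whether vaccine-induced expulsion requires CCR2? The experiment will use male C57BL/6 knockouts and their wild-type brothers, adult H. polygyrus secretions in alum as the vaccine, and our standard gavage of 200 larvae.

Most people would cross genotype with vaccination, but the adjuvant-only knockouts die or need culling with intestinal bleeding on days 7–9, removing their genotype's baseline. Vaccinated knockouts survive and clear luminal worms.

First follow a few mice per group to day 14 with humane endpoints, watching hardest on days 6–10. If only unvaccinated knockouts sicken, compare vaccinated knockouts with vaccinated brothers, keeping wild-type adjuvant controls to confirm infection. Clodronate is no safe substitute, as vaccinated mice can then die too. Build on the surviving groups and report survival with the counts.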